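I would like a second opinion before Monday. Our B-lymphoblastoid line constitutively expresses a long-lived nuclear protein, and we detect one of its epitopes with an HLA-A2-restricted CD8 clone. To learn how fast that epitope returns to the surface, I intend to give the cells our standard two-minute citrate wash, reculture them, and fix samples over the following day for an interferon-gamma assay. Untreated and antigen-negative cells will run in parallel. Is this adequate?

Yes, your standard wash suits this experiment. A brief exposure becomes a concern when the epitope is on class II, which is considered resistant to it and calls for a longer treatment, such as 20 minutes on ice at pH 3.1. Your clone sees HLA-A2, a class I molecule that readily loses its peptide in a short acid wash. Any class II complexes left behind will not affect the readout.

After the two minutes, neutralise with excess complete medium and wash several times. Fix one aliquot straight away, then collect treated and untreated cells together at about 2, 4, 8 and 24 hours. Use 1% paraformaldehyde for 10 minutes, followed by 0.2 M glycine for 10 minutes and a wash.

Divide the treated response by the untreated response at each time, after subtracting the antigen-negative background from both. Include the routine checks for a starting value near zero, good viability and an unsaturated T cell response. The rise in that ratio gives the recovery time you want.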